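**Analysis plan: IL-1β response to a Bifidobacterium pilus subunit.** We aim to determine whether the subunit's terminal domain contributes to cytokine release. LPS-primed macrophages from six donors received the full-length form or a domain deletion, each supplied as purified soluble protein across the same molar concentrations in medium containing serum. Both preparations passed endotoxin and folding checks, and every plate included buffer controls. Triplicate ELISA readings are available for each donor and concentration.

**Choice of comparison.** Equal input can mislead when macrophages receive whole bacteria. A deletion mutant may be ingested more readily than its parent, especially once opsonized, so that extra bacteria obscure weaker induction. Such work requires uptake and IL-1β measurements with and without opsonization. It also requires matched loads or a verified block in both strains before uptake is held responsible, since release can be independent of ingestion or suppressed by opsonization.

Our cells received purified soluble proteins, so there is no intracellular bacterial load to differ. We will compare the forms directly at equal molarity.

**Analysis.** We will interpolate concentrations from each plate's standard curve and average the triplicates, treating donors as the biological replicates. We will model log IL-1β using protein form, concentration and their interaction, with donor as a random effect. We will report deletion-to-full-length ratios with 95% confidence intervals.

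**Interpretation.** Provided the full-length protein stimulates release above buffer, a lower response to the deletion will support a contribution from the domain. Ratios tightly bounded around one will indicate no detectable contribution over this range.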